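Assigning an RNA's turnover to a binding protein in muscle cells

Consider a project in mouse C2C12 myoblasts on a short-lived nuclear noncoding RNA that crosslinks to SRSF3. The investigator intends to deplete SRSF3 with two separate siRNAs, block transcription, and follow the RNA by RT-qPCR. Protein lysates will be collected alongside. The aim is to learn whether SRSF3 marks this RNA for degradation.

The customary approach is to confirm depletion with an SRSF3 blot and credit any stabilization to SRSF3, but this assumes that the decay machinery survives the treatment. In HeLa cells, SRSF3 knockdown also reduces RBM7, ZCCHC8 and MTR4, the components of the nuclear exosome adaptor NEXT. Whether myoblasts respond this way is unknown, so they need to be tested. Crosslinking and a second siRNA are no substitute, since a bound RNA can still depend on NEXT, and both siRNAs would share any consequence of losing SRSF3.

Prepare cells with control siRNA, with each SRSF3 siRNA, and with an siRNA against the exosome subunit RRP40. Harvest them at the time when the decay measurement would begin.

The essential measurement is a western for all three NEXT proteins beside SRSF3 and tubulin. Load equal protein and include dilutions of control lysate, because a weak antibody can make a partial decrease look like disappearance. Transcript measurements will not serve, as MTR4 protein can drop while its mRNA appears normal.

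Next, test whether NEXT is working. Use nuclear RT-qPCR to measure a NEXT substrate, choosing a mouse promoter upstream transcript to fill the role that proEXT1 plays in human cells. Normalize to Gapdh and then to control siRNA. The RRP40 sample shows whether the assay can detect impaired decay.

If RRP40 depletion raises the substrate, and SRSF3 depletion alters neither the substrate nor the three proteins, read the knockdown in the ordinary way. With any other outcome, or without these measurements, report that stabilization could reflect either direct targeting or loss of decay machinery.

To distinguish the two, the first thing to try is mutating the RNA's SRSF3 sites and comparing mutant and wild-type decay in undepleted myoblasts. Sample both nucleus and cytoplasm, because SRSF3 also helps export some RNAs. Reserve the word "direct" for a conclusion supported in cells whose NEXT is intact.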